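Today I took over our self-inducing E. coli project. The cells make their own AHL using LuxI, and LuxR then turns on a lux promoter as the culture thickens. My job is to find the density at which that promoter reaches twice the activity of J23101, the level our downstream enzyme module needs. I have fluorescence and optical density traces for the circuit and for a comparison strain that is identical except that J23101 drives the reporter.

Identical means that the comparison strain also makes LuxR and AHL. Together they can turn J23101 down, so my yardstick may shrink as the signal accumulates. If it halves, the ratio doubles, and I would announce the threshold at too low a density. Normal growth would give me no warning.

I cannot withhold AHL from cells that produce it, so I need a new reference lacking luxR. I will keep the backbone, reporter, ribosome binding site and junction. Removing the cassette may free up resources, so I will measure that burden separately, with and without LuxR in cells that have no AHL.

After background subtraction, I will compute S = (dF/dt)/OD from fluorescence and density. The new reference's exponential-phase average becomes my single denominator, and I will look for where S(circuit)/S(reference) reaches 2 during exponential growth.

The old strain is now just a diagnostic. Evidence for this repression is slim, so I will also add AHL to LuxI-free strains and see whether J23101 falls only with LuxR while PlacIQ holds.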